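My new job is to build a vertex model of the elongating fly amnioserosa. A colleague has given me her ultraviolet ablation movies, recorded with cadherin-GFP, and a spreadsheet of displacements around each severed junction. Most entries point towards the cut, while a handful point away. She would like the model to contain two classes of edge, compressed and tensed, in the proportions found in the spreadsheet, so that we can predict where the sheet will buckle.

First I need to know that the tensed class exists. These flat cells overlap, putting nuclei under junctions, and nuclear hits correlate with outward movement. Cadherin cannot show those hits, so I could be building laser damage into the buckling prediction.

I will mark the outward entries as unexplained and possibly artefactual. Because the link is only correlative, I will request new cuts with histone-RFP added, deliberately over and away from nuclei, then score damage blind and tabulate it against direction. The model gets tensed edges only if outward movement survives when nuclei are spared.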